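Dear colleague,

Yeast cannot use D-serine in place of its mirror image, the nutrient L-serine. Yet at high doses both prolong the survival of non-dividing cells, the D form more weakly and for unknown reasons. Measured against it, L-serine's benefit shrinks. A molecule chosen for lacking one activity may well possess another.

That brings me to your project.

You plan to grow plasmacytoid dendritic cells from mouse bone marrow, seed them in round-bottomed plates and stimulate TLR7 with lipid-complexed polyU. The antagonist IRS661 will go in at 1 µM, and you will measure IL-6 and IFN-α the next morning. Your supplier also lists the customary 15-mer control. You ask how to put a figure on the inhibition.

Any such figure is a distance from a reference, so whatever the reference does gets charged to the treatment. IRS661 is your L-serine, and the 15-mer would be your D-serine. The yeast cannot tell you the direction, though, and here it is reversed. At 1 µM this control can induce both cytokines by itself and raise polyU-driven IL-6, making your antagonist look better than it is. Agonist-driven IFN-α barely moves, so it gives no warning. The evidence comes from one laboratory, and the mechanism is unknown.

Order a scramble of IRS661 instead: a fully phosphorothioated 20-mer of the same composition, without the 5′ inhibitory motif, CpGs or guanine runs. Use it at 1 µM. Test vehicle, scramble and antagonist in medium, with lipid alone and with complexed polyU, measuring both cytokines throughout. Keep the scramble only if it stays at baseline without agonist and matches vehicle with it.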